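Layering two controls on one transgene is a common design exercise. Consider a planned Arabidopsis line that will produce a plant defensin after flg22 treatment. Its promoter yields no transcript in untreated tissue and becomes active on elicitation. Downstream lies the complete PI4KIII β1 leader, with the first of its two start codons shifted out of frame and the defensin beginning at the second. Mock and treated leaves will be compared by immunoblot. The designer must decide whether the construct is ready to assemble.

Begin by asking whether resting cells contain a message to translate. When this leader is transcribed continuously, the junction between its starts must keep the payload off. A frameshift by itself fails at that job in agroinfiltrated Nicotiana benthamiana, where product appears without elicitor. Constructs of that kind call for a strong Kozak context at the first start and a 15-nucleotide spacer in addition to the frameshift.

In the present design, the promoter supplies no transcript until the plant is elicited. Untreated cells therefore cannot make the transgenic defensin, however their ribosomes would handle the junction. Once the message appears, the protein is wanted. The frameshift still serves its ordinary purpose, which is to prevent initiation at the first start from producing an extended defensin.

The routine checks apply. Sequence the junction, confirm that the defensin is in frame with the second start only, and run the planned immunoblot. Both mRNA and protein should rise, since transcription is itself induced. Assemble the construct as drawn, with the frameshift alone.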